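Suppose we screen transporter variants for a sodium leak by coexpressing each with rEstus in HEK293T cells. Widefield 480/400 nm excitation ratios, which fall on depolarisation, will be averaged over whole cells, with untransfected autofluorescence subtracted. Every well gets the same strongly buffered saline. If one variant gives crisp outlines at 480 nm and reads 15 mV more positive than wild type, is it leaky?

Differences in bath pH could disturb the sensor, but the shared buffer takes care of those. Less obviously, everything within a boundary is being credited to its edge. An indiscriminate detector adds unwanted forms of a molecule to the wanted one. An antibody assay for HIV's structural protein can even rise while particle release collapses, probably because it also counts unassembled protein.

Here the unwanted form is internal sensor, probably in acidic compartments, bright at 400 nm but barely visible at 480 nm. About 20% extra at 400 nm shifts −50 mV to −35 mV, so a variant that merely alters sensor trafficking could be called leaky.

Untransfected cells have no such signal to subtract. Measure both channels on the same narrow membrane band, located at 480 nm and trimmed wherever it meets 400 nm spots. Calibrate clamped cells identically, and pursue the variant if it still reads depolarised.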